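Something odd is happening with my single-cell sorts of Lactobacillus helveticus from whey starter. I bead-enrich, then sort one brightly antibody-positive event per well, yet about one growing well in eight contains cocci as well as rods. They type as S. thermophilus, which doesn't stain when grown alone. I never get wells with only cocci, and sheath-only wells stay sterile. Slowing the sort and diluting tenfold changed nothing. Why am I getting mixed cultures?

Most likely you are sorting rods with S. thermophilus already stuck to them. The rod supplies the fluorescence, and the sorter counts the whole aggregate as one event. Random coincidence would have fallen with dilution, while contaminated fluidics or independently stained cocci should give some wells containing only cocci.

The aggregates probably come from the starter itself, held together by surface proteins, exopolysaccharide or casein, although bead enrichment could also create them. Examine samples before and after enrichment by phase contrast, and sort a few hundred positive events onto a slide. If mixed clumps appear only after enrichment, capture from a more dilute suspension with less antibody, or skip the beads if rods are plentiful.

Otherwise, disperse the sample. Before staining, wash twice in 2% trisodium citrate to dissolve casein, resuspend in PBS with 2 mM EDTA and 0.05% Tween 20, vortex well and filter at about 35 micrometres. Attached pairs pass through filters, so also try trypsin to cut protein links. After antibody and bead binding, wash in serum-free buffer and incubate in 0.25% trypsin-EDTA for 15 minutes at 37 °C, then separate magnetically. Fluorescence and capture can survive this, but antigens vary, so compare staining, live recovery and mixed wells with an untreated half, and shorten the digestion if recovery drops. If pairs persist, try 30 to 60 seconds in a sonicating bath, checking survival by plating.

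Gate tightly on pulse width and side scatter, and avoid the very brightest events, which are often clumps. Index sorting will show where the mixed wells fall, though one coccus on a long rod can escape any gate.

Your existing mixed wells are recoverable. Streak twice on MRS at pH 5.4, anaerobically at 42 °C, and confirm purity microscopically.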